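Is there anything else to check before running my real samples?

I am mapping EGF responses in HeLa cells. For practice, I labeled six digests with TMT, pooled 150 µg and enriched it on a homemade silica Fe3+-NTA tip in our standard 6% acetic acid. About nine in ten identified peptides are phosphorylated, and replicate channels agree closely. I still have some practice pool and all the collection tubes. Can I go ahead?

What stands out is that the tags went on before a load in 6% acetic acid. That buffer works for unlabeled phosphopeptides, but labeled ones can end up in the flow-through. TiO2 has the same weakness.

Neither of your checks would catch it. Specificity describes the purity of what you caught, and channels still agree when a peptide is lost from all of them at once.

Those collection tubes can tell you more. Dry and desalt the flow-through and washes, redissolve them in 0.5% aqueous acetic acid (about pH 3, with no acetonitrile), and enrich on a fresh tip equilibrated likewise. If a peptide has area E in your original eluate and F in the new one, its original recovery was at best about E/(E+F), since material missed twice goes uncounted.

Next, split your remaining practice pool between 6% and 0.5% and compare identifications, specificity and shared precursor areas. Plan on 0.5% for the real samples, keeping the strong acid wash for after binding. It is not a proven optimum, so let that comparison confirm the choice.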